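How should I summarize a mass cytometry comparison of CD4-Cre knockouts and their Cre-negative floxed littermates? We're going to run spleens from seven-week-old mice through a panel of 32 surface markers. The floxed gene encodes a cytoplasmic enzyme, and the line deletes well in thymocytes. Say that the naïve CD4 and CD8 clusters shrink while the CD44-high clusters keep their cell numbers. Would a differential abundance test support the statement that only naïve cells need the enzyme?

It would not, because your panel doesn't tell you which cells have lost the gene. When a CD4-Cre knockout is short of naïve cells, its CD44-high clusters can be filled by cells that escaped deletion. That can occur in either lineage, even in young animals, and good thymic deletion doesn't exclude it.

Mass cytometry destroys the cells, so reserve part of each spleen for a fluorescence sorter. Collect naïve, CD62L+CD44+ and CD62L−CD44+ cells separately for CD4 and CD8. On DNA from all six fractions, run a PCR that distinguishes the floxed allele from the deleted one.

Where a fraction is fully deleted, read its clusters as usual. Where it is undeleted, report escape. Where it is mixed, estimate the undeleted share, trying qPCR for the floxed exon first, and subtract those cells from that subset's count. Otherwise your totals will understate how many mutant cells are missing.

Then test abundance on the corrected subset counts. If undeleted cells have taken over the CD44-high subsets, conclude that cells lacking the enzyme fail to persist or compete there.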